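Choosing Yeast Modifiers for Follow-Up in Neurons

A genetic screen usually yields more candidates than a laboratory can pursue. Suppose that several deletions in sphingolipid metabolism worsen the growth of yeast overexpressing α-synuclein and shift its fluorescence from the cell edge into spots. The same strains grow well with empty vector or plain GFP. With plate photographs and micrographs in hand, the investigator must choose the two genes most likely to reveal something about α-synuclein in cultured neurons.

Such data arise when cells with altered lipids must handle large amounts of a membrane-bound protein. The phenotype can reflect that burden as well as the protein's identity. When sphingolipid synthesis falters, even harmless GFP with a plasma membrane anchor collects in puncta and can impair growth. Empty vector and soluble GFP barely load membrane trafficking, so ranking against them may favor the most general defects.

Before choosing genes, retest each deletion with GFP carrying the last nine residues of Ras2 or Ste18 at its extreme C terminus. Match α-synuclein's vector, promoter and abundance, and verify that the control reaches the plasma membrane harmlessly in wild type. Count puncta after about six hours of induction and measure growth after about three days.

For each construct, calculate mutant growth divided by wild-type growth. Favor deletions in which α-synuclein's ratio falls well below anchored GFP's. Similar ratios indicate a general handling defect, and shared puncta provide no evidence of specific aggregation. Neurons may behave differently, so include a membrane-targeted control there too.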